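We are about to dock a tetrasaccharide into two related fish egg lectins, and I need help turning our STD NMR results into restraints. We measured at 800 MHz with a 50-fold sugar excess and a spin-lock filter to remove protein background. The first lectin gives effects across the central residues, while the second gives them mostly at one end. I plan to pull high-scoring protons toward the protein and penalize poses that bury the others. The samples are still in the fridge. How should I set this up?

Your penalty could reject the correct pose. A buried proton can shift so much on binding that exchange broadens it beyond detection, leaving no STD. High field increases that risk, and your filter further suppresses broad lines.

1. Before writing restraints, record unfiltered off-resonance spectra of both samples and a spectrum of the sugar alone, with buffer, field and temperature matched. Overlay them and inspect every assigned peak's width and height.
2. If a lectin causes no marked selective broadening, use its normalized (I_off − I_on)/I_off values as planned.
3. If it severely broadens particular protons, abandon its percentage weights. Treat both those protons and the ones with clear STD as probable contacts, allowing alternative binding registers. Do not convert broadening into distances.
4. Consider burial penalties only for residues that stay sharp and lack STD. Leave protons that are broad in the free sugar unrestrained.

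Broadening only suggests exchange at the binding site, so test that reading by adding a competitor or more sugar, which should sharpen the affected lines.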